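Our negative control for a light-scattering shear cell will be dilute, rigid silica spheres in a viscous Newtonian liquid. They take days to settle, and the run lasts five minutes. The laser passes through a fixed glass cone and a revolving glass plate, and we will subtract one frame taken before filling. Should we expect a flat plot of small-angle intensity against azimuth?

Sedimentation is too slow to matter in five minutes. The weak point is using a still picture to correct for an optical element in motion. Such a correction leaves behind whatever differs from one position to the next, and the leftovers stand out most when the specimen scatters little.

The spheres should give a nearly flat profile, but the revolving plate could add a pair of sharp, opposite peaks. You might then conclude that the spheres form strings along the flow, and reject a perfectly good control.

In parallel-plate instruments, the glass or optical path can create narrow streaks at 90° and 270° to flow, visible at some plate angles only, even with crossed polarizers. I would suspect your cell until you have checked it. Step the unfilled plate through several angles and image each with the run's settings. If streaks emerge, clean and look again. Set fixed mask sectors around those that stay, and judge flatness from the unmasked azimuths alone.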